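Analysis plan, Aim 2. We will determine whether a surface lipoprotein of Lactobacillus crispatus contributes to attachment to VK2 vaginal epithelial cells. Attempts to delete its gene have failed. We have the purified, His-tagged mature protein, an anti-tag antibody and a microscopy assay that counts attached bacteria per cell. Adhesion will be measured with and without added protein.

The competitor will be a truncated protein, because the full-length form may reattach to bacteria and tether them to cells. This can raise adhesion tenfold or more, concealing competition. We will remove the N-terminal region and require flow cytometry to show that VK2 binding persists while bacterial binding matches antibody-only background. Fragment, full-length and irrelevant proteins will be tested together at 0.1–10 µg/ml, or higher if saturation requires it. We define R as bacteria per cell divided by the irrelevant-protein value. A fragment R below one, with a full-length R above one, will support bridging and a role in attachment.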